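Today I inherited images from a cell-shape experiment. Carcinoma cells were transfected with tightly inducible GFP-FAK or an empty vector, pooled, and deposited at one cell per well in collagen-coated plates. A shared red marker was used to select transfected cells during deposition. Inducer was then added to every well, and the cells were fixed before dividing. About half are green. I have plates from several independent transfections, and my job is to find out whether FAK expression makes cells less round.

I should compare green and nongreen cells within each plate, in the ordinary way. That comparison becomes unsafe when the two kinds share junctions, matrix or medium while the transgene is active. In a mixed spheroid, for instance, nonexpressing cells can respond more strongly than expressing ones and turn the apparent effect upside down. Here each cell was alone in its well before expression began. The nongreen cells had no expressing companions, so they can serve as my baseline.

My steps are as follows.

1. I will apply the same quality rules to every well, keeping intact, attached, well-focused cells. I will tally exclusions by group so that uneven losses are visible.
2. I will set the GFP threshold from background fluorescence before looking at shapes. That keeps my expectations from deciding which group a dim cell joins.
3. I will trace outlines in a channel common to both groups, with GFP hidden. Magnification and segmentation settings must stay fixed, because perimeter is sensitive to both.
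4. I will calculate circularity as 4π × area/perimeter². A circle scores one, and elongated or branched cells score lower. I will keep area as a separate measurement, since a cell can spread while staying round.
5. On each plate, I will subtract mean nongreen circularity from mean green circularity. Both groups received inducer and went through the same coating and fixation, which makes this a well-matched comparison.
6. I will average plates from the same transfection, then report the mean difference and its confidence interval across independent transfections. Their variability will guide the size of any follow-up.

A negative difference will mean that the FAK-expressing cells are less round under these conditions. I will state the conclusion for isolated cells on collagen, since that is what these plates measure.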